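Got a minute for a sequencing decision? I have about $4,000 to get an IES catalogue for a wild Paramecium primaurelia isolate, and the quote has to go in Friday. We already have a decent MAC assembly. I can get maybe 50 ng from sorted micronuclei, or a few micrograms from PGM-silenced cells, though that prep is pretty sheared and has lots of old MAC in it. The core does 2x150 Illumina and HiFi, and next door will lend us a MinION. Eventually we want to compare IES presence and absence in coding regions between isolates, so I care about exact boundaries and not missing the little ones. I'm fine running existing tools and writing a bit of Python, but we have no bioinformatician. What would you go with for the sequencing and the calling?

I'd use Illumina 2x150 on the sorted micronuclei and call with ParTIES. Most Paramecium IESs are shorter than a read, so this gives exact boundaries and catches the little ones. Your 50 ng is plenty for a low-input library.

Ask for two ligation-based libraries from 10 to 20 ng each, with minimal PCR, inserts around 350 to 500 bp and about 30 Gb in total. Avoid tagmentation, which can underrepresent AT-rich DNA. Add about 30 Gb from a PCR-free library of the PGM-silenced prep as insurance, since shearing matters little here. That should normally fit well within $4,000.

If possible, get a shallow run first and measure the fraction of junction reads containing IESs. Aim for at least 30x to 50x of IES-containing coverage, and shift the sequencing to the PGM library if the sort proves poor.

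Run MIRAA for breakpoints, MICA on assembled reads for IESs, and MIRET for retention scores. Test the installation on published P. tetraurelia data while you wait. When comparing isolates, call absence only where neighbouring IESs have good support, because MAC contamination mimics it. Check MIRAA sites without a MICA call too. Some may be two IESs a few bases apart, aligned as one insertion and rejected, so test whether two TA-bounded deletions restore the MAC sequence exactly.

HiFi becomes worthwhile for long, repetitive IESs once you have intact DNA. I'd borrow the MinION later for unresolved loci.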